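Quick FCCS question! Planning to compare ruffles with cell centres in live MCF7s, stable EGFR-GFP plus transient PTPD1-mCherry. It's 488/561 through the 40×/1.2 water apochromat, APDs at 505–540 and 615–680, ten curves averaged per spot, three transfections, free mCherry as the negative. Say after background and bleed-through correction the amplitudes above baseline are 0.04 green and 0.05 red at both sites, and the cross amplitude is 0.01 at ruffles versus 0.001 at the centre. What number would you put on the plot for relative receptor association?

The choice of denominator matters here. Each autocorrelation amplitude is inversely proportional to the number of particles carrying that colour, while the cross amplitude is the number of double-labelled particles divided by the product of the green and red totals. Dividing cross by red therefore gives the fraction of green receptor particles travelling with PTPD1-mCherry.

Imperfect overlap of the 488 and 561 volumes would lower that fraction. With an aligned water apochromat in thin adherent cells, though, I'd expect a loss of roughly a few tens of percent, similar at both sites. To create your contrast, overlap would have to be ten times worse at the centre, which is implausible over a few microns. It affects the absolute scale much more than the comparison.

Ruffle movement also deserves a thought, because a membrane moving through the focus can modulate both colours together. If that supplied the extra 0.009 of cross amplitude, it should add something similar to both autocorrelations, roughly a fifth of their values. Yours are unchanged between sites, so concentration differences would have to offset it in both channels. That makes motion the less likely reading. Steady intensity traces, a cross-correlation decaying on the receptor's diffusion timescale and a flat free-mCherry cross curve recorded at ruffles would back that up.

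I'd plot 0.20 for ruffles (0.01/0.05) and 0.02 for centres (0.001/0.05), labelled as relative cross-correlation, cross amplitude over red amplitude. That is nominally tenfold higher receptor association at ruffles, although the centre may be indistinguishable from your negative, so show the free-mCherry value alongside. These are apparent fractions of EGFR-GFP particles moving with fluorescent PTPD1, since incomplete overlap, dark mCherry and endogenous PTPD1 keep them from being absolute occupancies.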